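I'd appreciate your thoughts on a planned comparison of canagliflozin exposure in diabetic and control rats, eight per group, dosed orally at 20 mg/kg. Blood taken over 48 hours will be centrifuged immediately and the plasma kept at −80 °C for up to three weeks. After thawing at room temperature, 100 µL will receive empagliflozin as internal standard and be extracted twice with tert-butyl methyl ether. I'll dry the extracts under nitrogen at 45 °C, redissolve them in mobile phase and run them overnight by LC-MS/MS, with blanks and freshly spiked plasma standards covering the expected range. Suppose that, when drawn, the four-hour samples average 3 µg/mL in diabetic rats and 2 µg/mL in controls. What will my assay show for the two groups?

A method calibrated in ordinary spiked plasma assumes that study samples extract and ionize in the same way. Diabetic rat plasma can be rich in glucose and lipids, with more glycated albumin, so that assumption deserves a look. Glucose stays largely in the aqueous layer, and canagliflozin's protein binding is reversible, so two ether extractions should recover most of the drug in either group. Triglycerides do enter the ether, but they dissolve poorly in typical mobile phases and are retained far longer than the drug on a reversed-phase column. Some phospholipid suppression could remain, which empagliflozin may correct imperfectly. To erase your difference, however, the drug-to-standard response would have to fall by a third in diabetic plasma alone. After this cleanup, a bias of roughly a tenth or less is more plausible, and spiked quality controls in diabetic blank plasma would check it.

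Fresh standards also assume that nothing destroys or generates the drug after collection. Rat plasma has active esterases, but canagliflozin has no ester, and its sugar is attached through a carbon–carbon bond that resists hydrolysis. Dosed animals do carry glucuronides absent from your standards, which would inflate the result if they reverted to parent. These are stable ether glucuronides, though, unlike the labile acyl type, and they mostly stay in the aqueous layer. Three weeks at −80 °C, thawing, drying at 45 °C and an overnight run should cause little change. Any conversion in the ion source is harmless with ordinary chromatographic separation, since the conjugates elute earlier.

I would expect your assay to show about 3 µg/mL in diabetic rats and 2 µg/mL in controls, preserving the roughly 1.5-fold difference at four hours within normal analytical error. The procedure is suitable as planned.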